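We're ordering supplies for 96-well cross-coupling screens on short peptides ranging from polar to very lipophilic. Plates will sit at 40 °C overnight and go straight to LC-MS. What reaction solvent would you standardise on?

I'd standardise on DMF. It dissolves most short peptides, suits most palladium and nickel couplings, and evaporates little at 40 °C. Buy it anhydrous in small septum bottles, and add 10–20% degassed water for Suzuki reactions or very polar peptides. Start with 50–100 µL per well at 2–5 mM, checking solubility with your most polar and most lipophilic substrates.

DMA is better if you'll mostly run reductive nickel couplings. Order anhydrous DMSO too, since lipophilic peptides that dissolve poorly in DMF can stall and dehalogenate. For those, try 3:1 to 3:2 DMF/DMSO, which palladium Negishi couplings tolerate, and check other chemistries in a few wells first. Keep DMSO the minor solvent, as it can coordinate the catalyst and oxidise cysteine.

Order polypropylene plates or glass inserts with PTFE-faced sealing mats, since DMF attacks polystyrene and many adhesives. Get filter plates too. Before LC-MS, dilute about 50-fold with acidified acetonitrile/water, filter, and divert the solvent front to waste.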